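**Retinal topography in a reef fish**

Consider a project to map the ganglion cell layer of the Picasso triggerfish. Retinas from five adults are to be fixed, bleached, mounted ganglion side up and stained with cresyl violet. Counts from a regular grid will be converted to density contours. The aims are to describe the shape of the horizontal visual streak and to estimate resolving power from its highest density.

A map drawn straight from the counts can mistake poorly stained retina for sparsely populated retina. Acuity inherits the error: it varies with the square root of peak density, so missing half the cells lowers it by about 30%. Normal peripheral values offer no protection.

In this species, vitreous can be hardest to remove along the central meridian, which overlaps the streak. Mounts with remnants can stain too faintly to count, and the remnants are the leading explanation. Before counting, record them and compare staining along the meridian and at the expected peak with the periphery. Enter faint areas as missing data. Keep spare retinas, as the first remedy to attempt is a replacement with more vitreous removed.

A broken streak could reflect remnants, but also coarse sampling or undercounted crowded cells. To investigate, clear one retina especially well in a few fish, prepare its partner normally, stain them together and count blind on the same grid. Faint, low-count patches that follow remnants and disappear with clearing implicate vitreous. Resample the peak at half the grid size, and publish contours and acuity only from retinas whose streak and peak stain evenly.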